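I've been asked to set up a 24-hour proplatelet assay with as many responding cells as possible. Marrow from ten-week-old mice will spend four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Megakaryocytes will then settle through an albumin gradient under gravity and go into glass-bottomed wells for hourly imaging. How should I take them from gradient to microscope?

Shearing such large cells is the obvious fear, but settling under gravity is about as gentle as enrichment gets.

What interests me more is that the culture has two jobs in succession, growing and then performing a final task. When growth depends on cycling and the task belongs to one phase of the cycle, conditions that serve the first job can hinder the second, by continually moving cells out of that phase.

My megakaryocytes mature through repeated rounds of endomitosis, yet extend proplatelets almost exclusively in G1. Serum encourages cycling. If I reach for the same bottle after the gradient, I could leave capable cells round all day and blame the preparation. Withdrawing serum can raise the share that form proplatelets, apparently by holding them in G1, though withdrawing it during growth could limit their ploidy.

So I'll keep the four days in serum, enrich, wash gently without serum, and resuspend immediately in warm, serum-free DMEM. Hirudin becomes optional at that point. I couldn't have guessed that, since marrow cells usually need it in serum, but the gain occurs without it. Thrombopoietin will be the same in every well.

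Laboratories have had mixed results, so I'll split three independent preparations between complete and serum-free medium. I'll score proplatelet-bearing cells as a percentage of all megakaryocytes, and record viability and absolute counts, because losing round cells would flatter that figure. If the gain holds, serum-free plating becomes our routine.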